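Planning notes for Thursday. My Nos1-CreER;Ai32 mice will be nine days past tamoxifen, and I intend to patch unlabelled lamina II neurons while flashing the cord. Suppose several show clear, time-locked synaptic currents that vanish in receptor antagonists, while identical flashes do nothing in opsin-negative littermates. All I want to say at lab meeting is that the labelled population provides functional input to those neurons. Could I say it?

Nine days makes me pause. Around a week after tamoxifen, these cells can be visibly labelled yet give only small depolarizations to modest light, and their photocurrents are far bigger by three weeks. If I wanted to call a silent target unconnected, I would need to wait and establish that the presynaptic cells spike. The same would apply if I wanted to call a pathway weak.

But my claim would rest on responses that are present. The antagonists would show that they are synaptic, and the littermates would show that they need the opsin. Could poor drive produce that pattern without any input? No. It could hide some inputs or shrink others, but a response like this means that enough labelled cells or terminals were activated to influence my target. Whatever makes early photocurrents small, that reasoning holds.

So another fortnight would add nothing to the sentence I want to say. I'll keep Thursday's booking, use the usual brief flashes, and present any such currents as evidence of functional input.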